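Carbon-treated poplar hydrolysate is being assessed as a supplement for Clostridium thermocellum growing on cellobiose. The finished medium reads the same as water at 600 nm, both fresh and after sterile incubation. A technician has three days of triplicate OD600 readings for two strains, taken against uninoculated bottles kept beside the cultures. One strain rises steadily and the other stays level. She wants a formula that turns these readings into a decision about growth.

Use the ordinary blank, and score growth when OD(t) − OD(0) exceeds replicate noise. Absorbance and turbidity add, so:

Measured change = turbidity gained − color lost.

In brown poplar hydrolysate, C. thermocellum, adapted or not, can make the last term large enough to flatten a growing culture's trace or turn it negative. Establishing no growth then takes that culture's supernatant as a blank, or another biomass measurement.

However, color lost cannot exceed color initially present, and this medium reads like water. The term vanishes, leaving measured change = turbidity gained. The level strain showed no detectable growth over three days.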